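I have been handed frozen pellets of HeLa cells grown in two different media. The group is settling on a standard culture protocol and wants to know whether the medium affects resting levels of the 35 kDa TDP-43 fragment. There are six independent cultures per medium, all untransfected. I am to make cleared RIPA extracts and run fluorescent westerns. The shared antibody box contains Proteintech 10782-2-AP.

A 35 kDa band arises when a small share of TDP-43 is shortened, stays soluble and binds enough antibody to stand above background. In resting cells, that last requirement could decide my answer. Our polyclonal may show intact protein yet overlook the fragment, even though its immunogen covers part of it. I could then call the media equivalent despite a twofold difference.

I will order Abcam ab57105 and start at 1:1,000 overnight at 4°C on wet-transferred PVDF, followed by near-infrared anti-mouse detection. Its advantage is not seen by every laboratory, and I cannot assume it extends to HeLa, so my pilot will put both antibodies against the same extract. I want a band that would survive losing more than half its intensity, ideally with a knockdown lane to establish its identity.

I will measure each band below saturation, watch for glare from 43 kDa and subtract nearby background. Then I will calculate fragment/loading control, fragment/full-length and full-length/loading control against our current medium. My conclusions will cover only soluble protein.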